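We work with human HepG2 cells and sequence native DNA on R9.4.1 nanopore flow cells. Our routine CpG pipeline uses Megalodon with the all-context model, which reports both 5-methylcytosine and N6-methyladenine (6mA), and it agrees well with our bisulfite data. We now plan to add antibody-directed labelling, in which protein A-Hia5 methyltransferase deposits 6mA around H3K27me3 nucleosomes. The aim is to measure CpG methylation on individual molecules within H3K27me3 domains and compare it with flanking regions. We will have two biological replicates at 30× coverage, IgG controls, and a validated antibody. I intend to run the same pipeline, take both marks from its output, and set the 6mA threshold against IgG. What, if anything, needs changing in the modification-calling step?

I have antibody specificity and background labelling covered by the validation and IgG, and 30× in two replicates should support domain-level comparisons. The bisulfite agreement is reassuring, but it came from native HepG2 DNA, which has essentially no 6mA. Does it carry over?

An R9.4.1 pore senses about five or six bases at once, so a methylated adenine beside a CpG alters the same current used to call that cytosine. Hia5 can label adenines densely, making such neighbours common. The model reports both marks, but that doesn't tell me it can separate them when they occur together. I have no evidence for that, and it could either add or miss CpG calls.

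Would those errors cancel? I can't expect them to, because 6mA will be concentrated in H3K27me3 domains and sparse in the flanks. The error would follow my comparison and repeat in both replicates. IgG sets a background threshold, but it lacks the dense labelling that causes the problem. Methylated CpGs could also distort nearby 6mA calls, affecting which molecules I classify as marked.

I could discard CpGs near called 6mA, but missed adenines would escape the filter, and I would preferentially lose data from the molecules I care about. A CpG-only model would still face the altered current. Still, callers facing the same disturbance may differ in how badly it misleads them. What I need to know is which one keeps its CpG accuracy beside 6mA, and a list of the marks it reports cannot tell me that.

Nor can I work it out from the pore's physics. Experiments have found that Megalodon's all-context model tends to lose much of its CpG accuracy on adenine-methylated R9.4.1 reads, while the hidden Markov model callers Nanopolish and nanoHiMe lose little. Nanopolish manages this without modelling 6mA at all. The comparative evidence is limited, and it doesn't tell me whether Megalodon would overcall or undercall in my domains.

I'll therefore call CpGs with Nanopolish, accepting log-likelihood ratios of at least 1.5 as methylated and at most −1.5 as unmethylated. I'll call 6mA separately by averaging Megalodon's adenine probabilities in windows of about 50 bp, set that threshold against IgG, and join the calls by read and position. To confirm the choice, I'll compare CpG calls with our bisulfite data inside and outside the labelled domains separately, looking at signed differences, since good genome-wide agreement could hide a local bias.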